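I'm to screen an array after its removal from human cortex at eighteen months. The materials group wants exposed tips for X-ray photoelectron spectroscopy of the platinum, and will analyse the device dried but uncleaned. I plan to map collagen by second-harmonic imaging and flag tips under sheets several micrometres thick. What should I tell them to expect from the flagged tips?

I'm sorting things by one marker, which goes wrong when it belongs to two populations and I credit only one. A mouse gene-deletion driver aimed at vessel lining also hits nerve sheaths in skin, making its effects easy to misattribute. On an explant, collagen may be scar, or it may be ordinary pia dragged over the tips at removal, inflating a fibrosis score.

Some of mine could well be pia. But that matters only for claims about the tissue's origin or its position in life. This group is asking which metal is accessible on the bench. Their technique samples roughly the outer ten nanometres, and either tissue would hide the platinum.

I'll map as planned, tell them to expect mostly carbon, nitrogen and oxygen from the covered surfaces, and offer the other tips as candidates, warning that cells or protein films invisible to my imaging may still hide the metal.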